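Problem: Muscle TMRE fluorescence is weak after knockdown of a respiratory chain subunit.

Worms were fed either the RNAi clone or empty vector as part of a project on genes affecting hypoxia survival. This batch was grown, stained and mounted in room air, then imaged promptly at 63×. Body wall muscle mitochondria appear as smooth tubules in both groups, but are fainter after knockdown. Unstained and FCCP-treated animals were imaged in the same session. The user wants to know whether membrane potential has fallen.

Diagnosis: Lower potential is the natural reading, and an ordinary intensity comparison is appropriate. TMRE needs extra care after severe hypoxia, when it stains mitochondrial protein aggregates as bright puncta that can inflate the signal. Those puncta have to be excluded and counted separately. These animals stayed in room air, where such puncta are rare, and their smooth tubules agree with that. There is nothing to exclude.

Procedure:

1. Confirm that both groups had the same dye concentration, staining time and microscope settings, and that the images are unsaturated. A mismatch can change the readings without any change in potential.
2. Measure background in the muscle of the matched unstained animals, and subtract that constant from the stained images.
3. Select individual in-focus slices at comparable depths. Maximum projections favor the brightest pixels and are unsuitable for measuring intensity.
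4. Segment the muscle mitochondria permissively, using a potential-independent marker if the strain has one. A strict TMRE threshold would discard the faintest mitochondria and understate the effect of the knockdown.
5. Inspect the overlays to make sure that dim tubules are included and gut fluorescence is left out.
6. Take the median of the entire mitochondrial mask for each worm, and divide by the average value of the same-day empty vector animals.
7. Verify that FCCP brings the signal close to background, which shows that the staining depends on potential.
8. Compare the groups with one value per worm, and repeat the experiment on independent days.

Interpretation: If the knockdown animals remain dimmer and the controls behave as expected, report reduced TMRE accumulation consistent with partial depolarization. As with any dye given to whole worms, check that the treatment has not greatly reduced feeding, since that can reduce uptake. Express the result as relative fluorescence, because these measurements are not calibrated in millivolts.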